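Does less light always mean less of the thing that emits it? In yeast deprived of glucose, some cells turn acidic and their green reporter protein dims, probably through acid quenching. They appear to have lowered gene expression, but the imposed condition has altered the reporter's performance.

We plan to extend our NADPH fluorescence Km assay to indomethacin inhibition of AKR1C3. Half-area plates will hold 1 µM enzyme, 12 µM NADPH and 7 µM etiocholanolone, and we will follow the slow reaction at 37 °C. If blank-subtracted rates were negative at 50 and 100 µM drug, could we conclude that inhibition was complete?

Wherever an added agent can act on the emitter, brightness stops being a faithful record of the process. Indomethacin dims NADPH much as starvation dims the yeast protein, although the mechanisms need not match. In this assay, blanks can also decay faster than inhibited reactions. Negative values would therefore leave residual activity unknown, and setting them to zero could overstate potency.

A good Km does not qualify this readout for an IC50, and recalibrating NADPH cannot reverse the sign. Repeat the experiment as follows.

1. Prepare triplicates at 0.1–100 µM drug, with solvent controls and enzyme-free blanks containing drug.
2. Stop with 200 µL cold acetonitrile at about 1000 seconds, after checking linearity.
3. Add methyltestosterone as internal standard, extract, derivatise, and quantify the diol product by GC-MS.
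4. Confirm that blanks lack product, and judge inhibition from product formed relative to the solvent controls.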